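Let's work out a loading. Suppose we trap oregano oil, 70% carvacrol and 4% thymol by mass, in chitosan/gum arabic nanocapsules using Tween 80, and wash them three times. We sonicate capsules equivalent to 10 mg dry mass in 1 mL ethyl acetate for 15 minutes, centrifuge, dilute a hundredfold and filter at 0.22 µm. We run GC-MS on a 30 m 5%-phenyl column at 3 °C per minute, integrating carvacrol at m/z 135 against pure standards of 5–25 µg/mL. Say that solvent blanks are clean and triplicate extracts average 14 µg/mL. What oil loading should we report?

The measured 14 µg/mL lies within the calibration range and corresponds to 1.4 mg carvacrol in the original 1 mL extract.

Calibration with pure standards assumes that only carvacrol contributes to the peak. Its isomer thymol also gives m/z 135, but normally elutes just ahead of it on this column with such a slow ramp. Even complete overlap would add only about 4 parts to 70, roughly one percentage point of loading. Chitosan and gum arabic are insoluble in ethyl acetate, and Tween 80 is essentially involatile and heavily diluted.

Solvent extraction also assumes that the oil is accessible. Dry, glassy polysaccharide microcapsules can resist ethyl acetate, but washed nanocapsules have hydrated walls and very short diffusion paths. Fifteen minutes of sonication in a large excess of good solvent should recover most of the carvacrol. Re-extracting the pellet after opening it in dilute acid would confirm this, though a large shortfall is unlikely.

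Dividing 1.4 mg by 0.70 gives 2.0 mg oil per 10 mg of capsules. The loading to report is about 20% oil by dry capsule mass, calculated from 14% carvacrol on the assumption that the trapped oil retains its original composition.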